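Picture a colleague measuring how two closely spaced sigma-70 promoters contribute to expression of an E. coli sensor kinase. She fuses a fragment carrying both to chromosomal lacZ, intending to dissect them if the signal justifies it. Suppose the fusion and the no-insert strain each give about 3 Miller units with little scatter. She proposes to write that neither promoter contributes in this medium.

Her result is unresolved, despite the small scatter. With its promoters knocked out, a fragment can fall to around half the no-insert level, so these two could be working.

She should make −11 A-to-T substitutions in each −10 element separately and in both, changing nothing else. All five strains should be assayed together in one host, in at least biological triplicate. Intact minus double mutant estimates the combined activity, which the single mutants' effects need not add up to. If the double mutant consistently reads below the intact fusion, she should report the fragment as active.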